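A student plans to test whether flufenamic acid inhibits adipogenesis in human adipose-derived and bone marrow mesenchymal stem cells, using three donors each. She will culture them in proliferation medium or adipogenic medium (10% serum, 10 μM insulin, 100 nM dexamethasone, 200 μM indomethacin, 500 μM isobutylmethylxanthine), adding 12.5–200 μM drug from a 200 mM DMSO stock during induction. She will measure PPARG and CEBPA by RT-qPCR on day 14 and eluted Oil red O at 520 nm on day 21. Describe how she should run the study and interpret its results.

The solvent is the first thing to size up. Her top dose brings 0.1% DMSO and her lowest about 0.006%. DMSO can alter adipogenesis, but substantial effects generally need several times her maximum. Bringing every well to the same final concentration, including any solvent from the induction cocktail, removes it as an explanation for differences between doses.

Cell number deserves more attention. Eluted Oil red O measures total retained dye, so a well with half as many cells can read about half as much with no change in differentiation. Growth inhibition or detachment is plausible at 100–200 μM over three weeks, though less so at the low end. Cell loss alone would lower the stain while leaving lipid per cell and normalised PPARG and CEBPA roughly unchanged, so her two readouts, with a cell count, can distinguish it.

The medium also sets the scope of the claim. Indomethacin at 200 μM already inhibits cyclooxygenase and activates PPARγ, and flufenamic acid can act on both. A decrease would still be real inhibition in this medium, but could reflect competition at PPARγ, while a null result would not exclude a prostaglandin-mediated effect elsewhere.

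She should run each donor in both media with matched vehicle and a twofold series from 12.5 to 200 μM, renewing the drug at each feed. She should use stable reference genes on day 14, and on day 21 photograph the wells, subtract stained cell-free blanks and normalise to nuclei counts or DNA in parallel wells. Each dose is compared with that donor's induced vehicle wells, with proliferation medium confirming that induction worked. Lower lipid per cell together with lower PPARG and CEBPA, at doses that spare the cells, would show that flufenamic acid inhibits adipogenesis under these conditions. A decrease only where cells are lost indicates toxicity, and any claim beyond this cocktail needs a repeat without indomethacin.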